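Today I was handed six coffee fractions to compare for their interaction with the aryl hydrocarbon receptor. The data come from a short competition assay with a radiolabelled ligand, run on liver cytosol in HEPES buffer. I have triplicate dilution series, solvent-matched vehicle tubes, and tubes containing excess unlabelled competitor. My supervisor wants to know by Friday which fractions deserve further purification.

Could my vehicle already be stimulating the receptor? That is a concern when living cells are dosed in culture medium. DMEM, even kept dark, can lift an AhR reporter a few hundredfold above PBS, and fetal bovine serum suppresses the effect inconsistently. For that experiment I would expose in PBS or pure adult human serum, remembering that the two can give opposite rankings.

These tubes, though, hold cytosol in buffer. There is no culture medium to contribute activators, so I have nothing to replace and can use the ordinary analysis.

I will subtract the mean counts with excess competitor from every reading to obtain specific binding. Then I will divide by specific binding in the vehicle tubes, plot the percentage against log concentration, and fit each curve for the concentration that halves binding. Fractions that compete at the lowest concentrations go forward, and I will avoid ordering any whose estimates are too uncertain to separate.

My summary will describe these as binding results, since competition alone cannot distinguish agonists from antagonists.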